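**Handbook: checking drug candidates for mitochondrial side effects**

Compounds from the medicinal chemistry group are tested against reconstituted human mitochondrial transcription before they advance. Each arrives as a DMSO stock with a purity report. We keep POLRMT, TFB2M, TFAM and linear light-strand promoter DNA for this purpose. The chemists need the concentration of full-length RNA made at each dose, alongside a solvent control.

1. **Prime with the +1 to +3 RNA trinucleotide, labeled at its 5′ phosphate.** Although it is a homopolymer, it is extended efficiently and specifically.
2. **Accept no substitutes.** The dinucleotide slips and makes a dead-end trimer. The seemingly better anchored +2 to +4 trimer primes poorly. Either can depress the signal before any compound is added. Longer primers are unvalidated.
3. **Verify each lot, because the evidence for this choice is qualitative.** Supply only the repeated nucleotide, where a ladder reveals slippage. Separately supply only the +4 nucleotide, which should add one base. Then confirm run-off with all four NTPs, since one addition can be a dead end.
4. **Optimize the solvent control.** Begin with 100 nM DNA and 1 µM each of POLRMT and TFB2M. Increase primer until it no longer limits yield. Vary TFAM around 300 nM, as too much inhibits.
5. **Stop each dose in the linear phase,** usually at 5–15 minutes, so that yield reflects rate.
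6. **Retain free primer on the denaturing gel.** Primed run-off concentration is total primer concentration multiplied by the run-off band's share of all lane counts.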